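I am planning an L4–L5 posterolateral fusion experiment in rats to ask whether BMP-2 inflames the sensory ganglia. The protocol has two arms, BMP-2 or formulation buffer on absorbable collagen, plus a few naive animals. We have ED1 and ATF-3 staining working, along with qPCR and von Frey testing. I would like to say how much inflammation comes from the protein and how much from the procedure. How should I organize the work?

Add an arm that has the full operation and receives no sponge. Match the dissection, decortication and closure exactly. Collagen soaked in buffer can recruit macrophages to ganglia and nerves it probably never touches, so your present design would count that response as part of the procedure.

Then proceed as follows.

1. Collect tissue from each operated arm around days 1, 3 and 7. These times cover early neuronal injury, drug-related inflammatory transcription and the later arrival of macrophages, respectively.

2. Count ED1-positive cells per unit area in both the ganglion and the spinal nerve. Bulk CD68 qPCR can miss a difference that counting reveals.

3. Make three subtractions for every outcome. Surgery alone minus naive gives the surgical effect. Buffer sponge minus surgery alone gives the implant effect. BMP-2 sponge minus buffer sponge gives the added effect of the protein.

4. Interpret ATF-3 and ED1 separately. Surgery can produce the whole ATF-3 rise while producing only part of the macrophage rise. If the buffer arm matches surgery alone on ATF-3 but exceeds it on ED1, operative injury is an incomplete explanation.

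5. Compare macrophage timing with von Frey thresholds and inflammatory gene expression. Cells that accumulate as sensitivity fades, with no inflammatory signature, may be serving resorption or repair.

The evidence for this response rests on few animals and one collagen product, so use your second subtraction to establish its size with your material. That estimate covers the sponge and buffer together. Separating them requires a saline-soaked sponge arm, while testing a drug–carrier interaction requires BMP-2 without a sponge.

If the surgery-only arm proves impossible and macrophages rise equally in the other two, report an increase in both with no detectable added BMP-2 effect. Identify the soaked sponge as a likely contributor, and say that you could not distinguish it from surgery.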